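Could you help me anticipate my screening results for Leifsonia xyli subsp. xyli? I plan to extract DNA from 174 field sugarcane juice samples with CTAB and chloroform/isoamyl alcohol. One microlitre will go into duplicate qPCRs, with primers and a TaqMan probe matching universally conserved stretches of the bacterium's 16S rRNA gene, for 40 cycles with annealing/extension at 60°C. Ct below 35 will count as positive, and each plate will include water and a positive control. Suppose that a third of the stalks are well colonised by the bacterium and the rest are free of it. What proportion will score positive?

The obvious expectation is one third, or 58 of your 174 samples, since well-colonised stalks should cross the threshold comfortably before cycle 35.

That depends on the assay distinguishing Leifsonia from everything else in the juice, and yours cannot. Universally conserved stretches of the 16S gene are, by definition, shared with other bacteria. Field juice contains endophytes and bacteria from the rind and soil, along with sugarcane plastid and mitochondrial DNA, whose related ribosomal genes may also amplify. CTAB extraction recovers all of these. A TaqMan probe would normally add specificity, but yours also binds a conserved sequence, and annealing at 60°C will not exclude matching templates.

A Ct of 35 corresponds to roughly tens of copies, and a microlitre of extract from an uninfected stalk will usually contain far more 16S than that. Duplicates will simply agree. The water control may stay negative or show late amplification from reagent DNA, while the positive control will work, so neither reliably exposes the problem.

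Expect nearly all 174 samples to score positive, apart from failed extractions or inhibited reactions, including most or all of the 116 uninfected ones. Before screening, switch to primers and a probe specific for this subspecies, for example in distinctive parts of the 16S–23S spacer, and check them against known uninfected cane juice and related bacteria. With that assay, you should get about one third.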